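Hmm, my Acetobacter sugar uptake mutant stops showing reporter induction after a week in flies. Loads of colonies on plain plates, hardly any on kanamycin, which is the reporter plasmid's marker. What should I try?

Your mutant has most likely lost the reporter plasmid during a week without selection, so I'd stabilize the reporter before concluding anything about induction. Cells without it can't report, however well they colonize.

To confirm, patch 50 to 100 colonies from the plain plates onto kanamycin and plain medium, with the original reporter strain as a positive control. Run colony PCR on about ten for both the reporter and your mutant allele. The right strain with no reporter means plasmid loss. Colonies lacking the mutant allele suggest that other bacteria have taken over, so identify them by 16S and start again with verified axenic flies. If they carry the plasmid and patch well, cells fresh from the fly probably plate poorly on kanamycin, and you should recover them on plain medium first. If even the control fails, remake the plates.

The most durable fix for loss is to put the reporter in the chromosome, at a neutral site by allelic exchange or with mini-Tn7 if it works in your strain. Use the same site in mutant and parent. A single copy will be dimmer, so check the signal under a known inducing condition first. Adding a constitutive second color lets you distinguish uninduced cells from absent ones. If you need multicopy brightness, add a stabilization module such as the RK2 par locus, and test retention through several passages without antibiotic.

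For an answer sooner, inoculate from a freshly selected, washed culture and sample on days 1, 2, 4 and 7, measuring induction and plating with and without kanamycin. Include the parent, since the mutant may lose the plasmid faster and mimic an induction defect. You may find an early window when most cells still carry it. Kanamycin in the food is only a stopgap, as it works poorly at acidic pH.

If day seven is essential and cloning stalls, measure the native transcript by RT-qPCR, normalized to two Acetobacter reference genes.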